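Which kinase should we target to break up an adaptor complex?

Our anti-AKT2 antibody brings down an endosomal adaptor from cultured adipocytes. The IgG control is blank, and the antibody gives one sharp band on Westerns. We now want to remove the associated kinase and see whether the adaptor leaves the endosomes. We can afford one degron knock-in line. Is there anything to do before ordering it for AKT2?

First repeat the pulldown in AKT2-knockout lysate. An antibody that is selective on Westerns can still capture folded AKT1 or AKT3 with their partners, and IgG cannot reveal that. Probe wild-type and knockout input, IgG and IP lanes for the adaptor and each AKT, even those invisible in the input. If the adaptor and relatives leave the knockout precipitate but remain in its input, order your line. If the adaptor and a relative persist above IgG, the isoform is unresolved. Settle it with another antibody validated by knockout IP before spending the money.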